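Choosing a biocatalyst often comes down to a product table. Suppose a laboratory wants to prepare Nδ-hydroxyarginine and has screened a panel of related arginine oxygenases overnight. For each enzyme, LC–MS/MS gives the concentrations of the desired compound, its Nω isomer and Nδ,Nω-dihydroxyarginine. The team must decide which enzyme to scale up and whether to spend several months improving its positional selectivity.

Dihydroxyarginine can revert to monohydroxyarginine with no enzyme present, so a product table records both catalysis and decay. A strictly Nδ-first enzyme may look unselective if its doubly oxidized product then loses the Nδ hydroxyl. Ranking by isomer ratio could discard that enzyme, and controls lacking enzyme would give no warning because they contain nothing doubly oxidized.

Before ranking, collect a fresh time course, quench, remove protein and measure promptly with an internal standard. Store those samples at room temperature and remeasure after hours, a day and a week. Note which isomers increase as the dihydroxy concentration, D, decreases.

Using calibrated responses, fit D(t) = D₀exp(−kt) and find each isomer's yield, f, as its gain divided by the loss of D. Its approximate breakdown contribution is f·k·∫D dt across reaction and workup.

If this explains the Nω isomer, try shorter reactions to limit the second oxidation before engineering selectivity. A clear surplus may reflect direct Nω hydroxylation. Evidence for reversion is narrow, and decay may differ before quenching, so confirm the choice at early reaction times.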